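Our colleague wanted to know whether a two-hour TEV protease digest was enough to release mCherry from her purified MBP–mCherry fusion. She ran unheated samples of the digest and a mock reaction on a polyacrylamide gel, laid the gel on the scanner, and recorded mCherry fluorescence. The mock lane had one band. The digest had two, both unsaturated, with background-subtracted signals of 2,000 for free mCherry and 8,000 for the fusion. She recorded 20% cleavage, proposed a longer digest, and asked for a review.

Her calculation is appropriate. The cleaved fraction is the product signal divided by the sum of the product and fusion signals, so 2,000/(2,000 + 8,000) gives 20%.

That ratio requires both species to give about the same signal per molecule. The requirement can fail badly on an anti-mCherry Western blot, where free mCherry may be detected much less efficiently than its parent fusion, possibly because it transfers or stays on the membrane poorly. Cleavage can then appear several times lower than it is. A blot result would need calibration, or confirmation with an antibody to the other fragment and an assay without transfer.

She, however, measured fluorescence in the gel itself. Nothing had to reach a membrane or bind an antibody. Each species carries one mCherry, left folded because the sample was not heated, and both were read in the same lane below saturation.

No correction factor or second antibody is called for. She should report about 20% cleavage at two hours and go ahead with the longer digest.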